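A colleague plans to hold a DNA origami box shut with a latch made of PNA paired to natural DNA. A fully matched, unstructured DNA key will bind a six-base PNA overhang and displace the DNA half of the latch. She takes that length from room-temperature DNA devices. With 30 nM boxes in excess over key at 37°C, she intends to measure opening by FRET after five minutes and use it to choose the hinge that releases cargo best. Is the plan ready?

A slow latch could make good hinges look bad. In one sequence family, DNA keys displace DNA from PNA at 37°C ever faster up to ten overhang bases, only nearing 10⁵ M⁻¹s⁻¹. Whether or not PNA's tight grip is responsible, she should build ten and allow tens of minutes at first. On assembled boxes, she should follow keys pairing with six, eight and ten bases to their plateaus, with a keyless control. She should retain ten unless fewer are equally fast, then schedule the hinge comparison from the measured 90% opening time.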